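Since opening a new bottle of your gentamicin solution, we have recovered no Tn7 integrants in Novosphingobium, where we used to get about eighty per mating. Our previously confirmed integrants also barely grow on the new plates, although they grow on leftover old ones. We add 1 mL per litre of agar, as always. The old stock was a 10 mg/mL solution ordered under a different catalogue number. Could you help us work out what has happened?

The new bottle is probably more concentrated. Gentamicin is commonly sold at 50 mg/mL, which would give you 50 µg/mL instead of your usual 10 and explain why even confirmed integrants struggle.

1. Check the concentration on the label. If it is 50 mg/mL, add 0.2 mL per litre, or dilute it fivefold in sterile water and keep your usual recipe.
2. Streak a confirmed integrant and the parent on corrected and old plates. Only the integrant should grow, equally well on both.
3. If the label says 10 mg/mL, pour a fresh batch to exclude a preparation error. Should that fail too, send us the catalogue and lot numbers and use another lot meanwhile.

Your matings were probably fine, so replate any saved mixtures on the corrected agar.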